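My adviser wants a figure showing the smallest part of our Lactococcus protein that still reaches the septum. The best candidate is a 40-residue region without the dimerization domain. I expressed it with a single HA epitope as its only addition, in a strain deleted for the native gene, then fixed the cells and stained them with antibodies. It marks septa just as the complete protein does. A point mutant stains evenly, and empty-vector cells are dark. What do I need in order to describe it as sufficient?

You need only routine quantification. A truncation can look falsely self-sufficient when a fluorescent protein such as mCherry weakly pairs its copies, standing in for a deleted dimerization domain. Your region carries just an HA epitope, and the antibodies arrived after fixation. No fluorescent protein was present to help it reach the septum, so a comparison of monomeric and dimerizing tags is unnecessary.

Stain three independent cultures of each strain in parallel, and image them at one exposure. Choose about 100 dividing cells per culture from the phase-contrast images, then calculate the fraction with a septal band. Use the empty-vector cells to set the background. Check that the mutant is about as abundant as the unmutated region, so that its even staining reflects lost targeting.

Show representative fields beside the value for each culture. If the counts match your impression, state that the region is sufficient for septal localization under these conditions. Call it the smallest region tested, and assay its activity separately if you want to claim that it also functions there.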